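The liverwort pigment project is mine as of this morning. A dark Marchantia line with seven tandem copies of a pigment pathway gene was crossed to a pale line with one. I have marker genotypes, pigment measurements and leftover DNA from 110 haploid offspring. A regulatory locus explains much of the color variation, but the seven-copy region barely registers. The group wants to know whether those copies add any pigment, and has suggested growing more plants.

More plants could be an expensive way to ask the wrong question. The markers tell me whose chromosome segment each plant received, but the array inside it may no longer hold seven copies. If many have shrunk, the marker classes are closer in dosage than we think. Halving that gap would roughly quadruple the plants needed, assuming a linear effect.

I don't know whether this array is unstable, but the leftover DNA can tell me. I'll run quantitative PCR against a single-copy gene for all 110 and plot the counts by haplotype. Clean groups at seven and one would vindicate the scan as a test of the average effect.

Then I'll fit pigment against measured copies within each regulatory genotype, with an interval for each slope. Extra copies might do nothing under one regulator allele, so I need a spread of counts under both. I'll also try counts as categories in case pigment saturates, and repeat within the dark parent's haplotype to separate copies from linked variants.

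For confirmation, I'll seek clonal lines differing only in count, including a single-copy line in the responsive background, and recount at harvest.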